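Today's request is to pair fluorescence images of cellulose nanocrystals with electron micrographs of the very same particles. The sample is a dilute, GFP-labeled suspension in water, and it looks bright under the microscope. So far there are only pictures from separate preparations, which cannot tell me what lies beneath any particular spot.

The GFP needs moisture, but the TEM needs a dry grid. Between the two, evaporation could rearrange and cluster my crystals, so I must pin them down first. I'll use 1% gelatin, which keeps them spread out and luminous without hiding them from the electron beam.

That means blending 2% gelatin with 0.002 mg/mL crystals, weight for weight, and cooling after 15 minutes at 45 °C. A finder grid gets 5 µL for 2 minutes before blotting. I'll capture fluorescence immediately, let it dry, skip washes and stains, and confirm by TEM that the spot arrangement survived.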